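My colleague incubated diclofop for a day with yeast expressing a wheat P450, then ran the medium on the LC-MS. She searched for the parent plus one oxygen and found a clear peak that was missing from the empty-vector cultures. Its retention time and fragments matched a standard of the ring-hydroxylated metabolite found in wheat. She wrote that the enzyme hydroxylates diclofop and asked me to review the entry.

Her conclusion stands. Looking only for one added oxygen becomes misleading when an enzyme turns a methyl group into a primary alcohol, which a long culture can oxidize all the way to a carboxylic acid. Here the standard places the new hydroxyl directly on an aromatic ring, and such a product cannot take that path. She also has a positive result with the proper control, so there is no apparent inactivity to recheck in microsomes. I approved the entry as written, and she can keep using the same search.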